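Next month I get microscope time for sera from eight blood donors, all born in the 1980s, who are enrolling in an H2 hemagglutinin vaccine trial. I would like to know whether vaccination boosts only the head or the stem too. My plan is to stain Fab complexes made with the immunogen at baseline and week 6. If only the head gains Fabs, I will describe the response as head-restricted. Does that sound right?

Mapping on the immunogen alone is customary, but it cannot show that the stem went unboosted. In H2 vaccinees, a site can gain visible Fabs on H1, which adults have nearly all encountered, and none on H2. Only one epitope in one vaccinee supports this, but it is reason enough to change your design.

Run baseline and week 6 on each hemagglutinin separately, comparing within subtype. If stem Fabs emerge only on H1, test the paired sera for a rise by quantitative competition on H1. Book 32 complexes, and replace "head-restricted" with "stem Fabs undetected on H2".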